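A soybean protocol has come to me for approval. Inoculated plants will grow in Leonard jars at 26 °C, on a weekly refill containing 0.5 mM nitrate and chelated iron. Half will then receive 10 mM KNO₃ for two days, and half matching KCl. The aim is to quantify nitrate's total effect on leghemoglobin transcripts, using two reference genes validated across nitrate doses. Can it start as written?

A reviewer would first ask whether nitrate shifts the reference genes, but their validation covers that.

I'm more concerned that the supporting medium overlaps with the treatment. If the medium already produces some of the effect, the treatment gets credit only for what's left. Engineered E. coli fed yeast extract make almost as much butanediol and acetoin without acetate as with it, because the extract is a feedstock too.

Here the weekly refill is the overlooked supply. The KCl plants may start with depressed transcripts, and we'd describe soybean as less responsive than it is.

In Lotus japonicus, two days on 0.5 mM nitrate roughly halves leghemoglobin transcripts, varying by gene, even though that concentration allows nodules to form. I can't assume the same of soybean fed for weeks, so I'll ask for a revision that checks. We'll grow plants without nitrogen from inoculation, keep untreated and KCl controls nitrate-free, and apply 0.5 and 10 mM separately for two days. One extra set will get the original refill throughout. If that feed represses, its transcripts should fall below those of same-age nitrate-free plants.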